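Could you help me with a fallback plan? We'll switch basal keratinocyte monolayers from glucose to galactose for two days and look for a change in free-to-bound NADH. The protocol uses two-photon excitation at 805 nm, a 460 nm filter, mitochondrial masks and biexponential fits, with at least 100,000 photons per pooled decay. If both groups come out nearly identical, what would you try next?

The usual advice would be to collect more photons, but your decays will already have plenty for two components.

I'd look instead at the assumption that all the detected light belongs to the molecule of interest. When another species fills the same channel, the target can change greatly while the reading changes little. The breakdown of S-nitrosoglutathione by selenite and a thiol can look unfinished long after it is over, because secondary products absorb where the starting compound did.

In your cells, the signal that refuses to move could be keratin. It fluoresces in the NADH band with a lifetime around 1.5 ns and lies over the mitochondria, so it gets through both filter and mask. The fit then accepts it as bound NADH. Both groups would look heavily bound, and you might wrongly decide that galactose does nothing.

Change the excitation first, ideally before the main experiment. Keratin becomes much more prominent from about 780 nm, so use 720–750 nm. Record a series from 725 to 810 nm on your cells and on fibroblasts. If mean lifetime moves from roughly 1 toward 1.5 ns only in yours, keratin is the likely reason, and you should repeat the sugar comparison below that rise. Some keratin signal will remain, so blot both groups for keratins 5 and 14, and consider a knockdown with a non-targeting control. Compare amplitude-weighted mean lifetimes, and hold off interpreting the amplitudes until those controls are in.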